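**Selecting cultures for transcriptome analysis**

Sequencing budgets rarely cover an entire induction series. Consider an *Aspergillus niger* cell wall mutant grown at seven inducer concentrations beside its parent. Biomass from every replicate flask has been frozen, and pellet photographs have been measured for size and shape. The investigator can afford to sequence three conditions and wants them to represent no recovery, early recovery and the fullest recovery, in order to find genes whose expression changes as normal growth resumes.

Assign the recovery stages from separate measurements before thawing anything. For every concentration, calculate the departure from the corresponding parent in diameter, aspect ratio and pelleted percentage (100 × pellet area / total fungal area), with intervals based on flasks. Select the uninduced condition, the lowest concentration that clearly narrows these departures, and the concentration that leaves them smallest. Record any conflicts.

Staging by morphology number can miss the early samples. Because this index is close to (solidity/aspect ratio)^1.5, proportional declines in both terms leave it unchanged. Early recovery can do exactly that: pellets become less elongated while islands of normal hyphae make their contours irregular. Recovering cultures would be labelled unresponsive, and the first expression changes would go unsampled.

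Wherever solidity worsens as other features improve, use microscopy to distinguish new growth from breakage or poor segmentation before assigning a label. The mechanism is drawn from visual observations of one gene's mutants and needs confirming in each strain. Young hyphal length on agar offers a further check on the stages.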